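Anyone running an immunoblot would naturally expect a protein to appear at its known size. Yet claudin-23, about 32 kDa alone, can run near 130 kDa in colon cells, probably as an assembly that withstands detergent. Inspecting only the expected region misses it.

A mass spectrometrist similarly expects trypsin to leave no more than two sites uncut in a peptide. Rapid, heated digestion of bacterial extracts can leave many more, and software set to that limit cannot identify those peptides. The chemistry differs, but both analysts have drawn the boundaries of the search around familiar examples. The following case comes from immunology.

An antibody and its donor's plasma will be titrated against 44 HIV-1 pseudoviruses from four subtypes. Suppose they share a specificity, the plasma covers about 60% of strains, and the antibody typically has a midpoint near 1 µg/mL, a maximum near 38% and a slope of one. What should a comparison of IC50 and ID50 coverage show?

The summary statistic has a boundary built into it, and real effects outside a boundary are reported as absent. The 50% requirement corresponds to the strip of blot or the cleavage limit, and the low curves to the overlooked molecules. Antibody coverage will fall far short of plasma coverage, falsely implying different specificities. Higher doses cannot close the gap.

Poor IC50 coverage therefore does not exclude a match when plateaus are low. Use absolute IC20 for the entire panel. With freely fitted plateau T, midpoint m and slope h, IC20 = m × [20/(T − 20)]^(1/h), or about 1.1 µg/mL here. Because experience with this threshold is slight, confirm that an irrelevant antibody yields no values and that weak neutralizers do not appear broad. Report maximum inhibition too, and test for the expected overlap and negative rank correlation with plasma ID50.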